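Read quickly, a PET scan with bright bones says that the injected cells have settled in the skeleton. I would have believed it. Yet the radioactive metal used to label them escapes when they die and lodges in bone by itself, inflating the apparent number of arrivals.

My other reading concerned natural killer cells. While touching activated T cells, they collect CD3, a protein normally taken as proof of T cell identity. Discarding everything with CD3 therefore throws away real killer cells. What I take from both is that a marker stays perfectly visible after leaving its owner.

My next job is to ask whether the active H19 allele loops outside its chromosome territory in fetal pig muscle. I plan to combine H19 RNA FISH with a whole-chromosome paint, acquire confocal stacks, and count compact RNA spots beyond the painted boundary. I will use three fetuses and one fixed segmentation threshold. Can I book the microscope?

The allele is my owner, and its transcript is the marker. Space outside the territory could be my equivalent of bone, where released RNA would be counted as a loop that doesn't exist. The paint won't rescue me, since it outlines the chromosome without locating this gene. Unlike the metal, the RNA is made in place, so I can't flush out the loose fraction with a drug. I need to see the source.

About three quarters of single H19 spots in this tissue sit away from both loci, probably having migrated. However neat they look, they give me only RNA positions. I'll book a pilot instead, developing the RNA with tyramide before denaturing and adding a locus probe in its own colour. If many spots are over about 1 µm from both alleles, I'll drop H19 RNA as my tag. Either way, I'll score looping from the DNA signal.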